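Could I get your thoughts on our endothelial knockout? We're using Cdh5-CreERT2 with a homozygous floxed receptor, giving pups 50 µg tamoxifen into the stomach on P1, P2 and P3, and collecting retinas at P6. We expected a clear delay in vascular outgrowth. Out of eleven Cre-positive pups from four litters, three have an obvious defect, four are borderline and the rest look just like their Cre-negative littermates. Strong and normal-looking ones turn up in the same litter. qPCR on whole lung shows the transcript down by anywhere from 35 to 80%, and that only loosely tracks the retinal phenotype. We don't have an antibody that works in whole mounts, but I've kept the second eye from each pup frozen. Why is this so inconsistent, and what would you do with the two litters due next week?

The likeliest cause is variable recombination from uneven dosing. Leakage or a missed stomach would explain differences within litters, and endothelial cells that escape deletion can outcompete mutants at the front, masking the defect. Whole lung is a weak proxy for retina, especially if other cell types express the receptor.

Next week, give 100 µg on P1 to P3 to every pup, watching weight and survival. Use fresh, fully dissolved tamoxifen at 2 mg/ml, inject 50 µl into a visible milk spot with a 30G needle, and pause before withdrawing. Mark the pups and record leaks. At P6, measure radial outgrowth blind against littermates of similar weight, since runts have delayed vessels anyway.

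Before then, use the frozen eyes. If they're unfixed, dissect the retinas and run qPCR within the floxed exon, normalised to Pecam1 or Cdh5. If the receptor is widely expressed or the eyes are fixed, assay the recombined allele in genomic DNA instead, bearing in mind that fewer vessels also means less signal. Reconfirm that all eleven are flox/flox too.

If deletion tracks phenotype, it's delivery. If normal-looking retinas are well deleted, suspect slow protein turnover or a modest true effect, and collect one litter at P7 or P8. Add tamoxifen-treated Cre-positive pups without floxed alleles when you can, because CreERT2 activation alone can impair retinal angiogenesis, particularly at higher doses.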